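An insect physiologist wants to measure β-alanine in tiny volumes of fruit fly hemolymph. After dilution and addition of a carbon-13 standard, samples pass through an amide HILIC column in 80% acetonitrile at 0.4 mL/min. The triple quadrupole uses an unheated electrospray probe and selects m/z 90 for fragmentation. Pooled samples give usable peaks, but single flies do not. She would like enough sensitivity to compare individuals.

Most people would first turn up the nebulizing gas to make more ions. To see why that can fail, follow where those ions go.

The spray can yield protonated β-alanine at m/z 90 and its acetonitrile adduct at 131. Call their combined intensity S and the protonated fraction f. Then I₉₀ = fS and I₁₃₁ = (1 − f)S. In an unheated, acetonitrile-rich spray, stronger nebulization can increase S while driving f toward zero. Faster LC flow can shrink f too. Since I₉₀ is a product, it cannot distinguish few ions from a small fraction.

Two unknowns require two measurements. Record both ions in on-column scans at several gas and liquid flows, and calculate f = I₉₀/(I₉₀ + I₁₃₁). Repeat with strong drying, which may leave f small. If it does, select 131 and monitor a skeletal fragment. The carbon-13 standard should share the same f, so dividing by its adduct area cancels variation in that fraction. Keep source settings fixed.

Noise and fragmentation also determine sensitivity, and a benefit for β-alanine is unproven. Compare both precursors in hemolymph, checking accuracy and precision at single-fly levels. If 90 must be used, reduce both flows.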